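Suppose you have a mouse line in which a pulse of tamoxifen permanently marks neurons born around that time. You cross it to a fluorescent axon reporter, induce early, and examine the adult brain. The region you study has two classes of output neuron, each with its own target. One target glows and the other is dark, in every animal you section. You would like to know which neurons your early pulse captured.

Such a picture arises through two events. The driver causes recombination, and then the reporter makes enough protein in that cell type to reveal its axon. Failure of either leaves a dark target. In the olfactory bulb, for example, TRE-tdTomato-sypGFP barely displays main bulb mitral cells, making a mixed population look purely accessory. Replication cannot catch this, since each animal carries the same reporter.

So begin by mapping recombination across induction times with a broadly expressed, directly Cre-dependent nuclear reporter. Then come the two decisive steps. Test your axon reporter at the time when the missing class is most heavily tagged. If its target stays dark even then, the early darkness is uninformative. Next, repeat the early pulse with a reporter at a different locus, holding driver, dose and timing constant.

Believe what both reporters show. Where only one reveals a pathway, accept it if the fibers trace to labeled source cells and aren't processes of local neurons. With a single unvalidated reporter, say what you detected and leave open what else was tagged.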